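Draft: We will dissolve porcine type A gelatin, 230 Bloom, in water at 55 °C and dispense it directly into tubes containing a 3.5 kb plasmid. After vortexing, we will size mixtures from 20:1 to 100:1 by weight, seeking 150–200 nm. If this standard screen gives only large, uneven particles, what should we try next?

Comments: Every tube shares one unvaried condition, the heat left over from dissolving. If a polymer's hot conformation packs badly, changing proportions may never uncover a good formulation.

Hot gelatin can more than double particle diameter and widen the spread, possibly because it lacks helices. This is established only at 100:1, but could affect your whole series and lead you to discard workable ratios. Repeat the screen with cooled gelatin, or better, start that way.

1. Dissolve at 55 °C, then hold gelatin and plasmid separately until both reach 37 °C.
2. Add 100 µg/mL plasmid to equal volumes of gelatin at 2–10 mg/mL, vortexing hard for one minute.
3. Choose a measured ratio that gives small particles just off charge neutrality.
4. Reheat only to stabilize assembled particles, using four rounds of 55 °C for 30 minutes and 0 °C for 5.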